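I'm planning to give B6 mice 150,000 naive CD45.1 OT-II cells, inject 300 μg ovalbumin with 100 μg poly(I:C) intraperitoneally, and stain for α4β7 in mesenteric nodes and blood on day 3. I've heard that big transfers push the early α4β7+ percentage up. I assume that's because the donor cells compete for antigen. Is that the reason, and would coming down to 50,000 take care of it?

The effect is real, but nobody knows its cause, so competition for antigen remains a guess. With your immunization, transfers of 50,000 to 200,000 OT-II cells give a higher α4β7+ donor fraction in mesenteric nodes on day 3 than a transfer of 5,000. By day 5 the fractions are similar.

Coming down to 50,000 therefore won't help. Moving every mouse to 5,000 would cost you the blood readout, because there would be too few circulating donor cells to phenotype on day 3. Keep your large transfer and measure its contribution in the nodes.

1. Prepare one batch of naive OT-II cells. Give your main group 150,000 each and an additional group 5,000 each.
2. Immunize both groups identically, from the same ovalbumin and poly(I:C) mixture.
3. On day 3, collect mesenteric nodes from both groups and blood from the main group. The shared day matters most, since a comparison on day 5 would miss the effect.
4. Stain the nodes together, use the same gates, and record the α4β7+ percentage of CD45.1 donor CD4 cells for each mouse.
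5. Subtract the mean of the 5,000-cell group from the mean of the 150,000-cell group. Calculate a 95% confidence interval for that difference, using mice as the replicates.

The difference tells you how far your node percentage depends on the number transferred. It doesn't tell you which dose is closer to a natural response, and because it comes from nodes, it can't be used to correct the blood values.

In your figure, show both node percentages, their difference with its interval, and both transfer sizes. Present the blood percentages unadjusted, labeled as coming from a 150,000-cell transfer.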